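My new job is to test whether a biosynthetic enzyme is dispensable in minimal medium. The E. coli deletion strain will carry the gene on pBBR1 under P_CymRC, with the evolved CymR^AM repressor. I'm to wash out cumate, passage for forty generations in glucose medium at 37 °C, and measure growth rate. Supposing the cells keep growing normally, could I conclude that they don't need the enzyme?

Leftover enzyme and inducer would be most people's objection, but forty generations will dilute both to nothing.

What bothers me is that I'd be equating "no inducer" with "no expression" in a regulator evolved for better performance. Greater sensitivity can bring a weaker off state, and an untouched DNA-binding domain is no guarantee against it. Continuing synthesis can't be diluted away by passaging.

Here the regulator is CymR^AM, whose S110G and A171V substitutions are known to increase uninduced expression on this backbone, although the mechanism isn't known. My product is a catalyst, so a small amount might supply all that the cell needs. The error would run towards calling a necessary enzyme dispensable. Normal growth would show only that the cells manage without cumate.

Before passaging anything, I'll restore both Ser110 and Ala171, keeping P_CymRC and the codon-optimized repressor gene. That gives a lower baseline than either the evolved cassette or the canonical circuit. I'll blot uninduced cells, but a blank lane won't settle the matter, because even the tightest plasmid can yield product from undetectable enzyme. So I'll also assay the product against an enzyme-free control, grown with supplement if necessary. If activity persists, I'll try single-copy integration and test again. I'll call the enzyme dispensable only if growth continues with its activity at control level.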